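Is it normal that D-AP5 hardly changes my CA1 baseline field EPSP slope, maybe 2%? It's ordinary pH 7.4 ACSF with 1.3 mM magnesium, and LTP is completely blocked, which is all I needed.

Yes, that is completely normal. The baseline CA1 field EPSP slope is almost entirely mediated by AMPA receptors. In 1.3 mM magnesium, NMDA receptors are largely blocked near resting potential, and their slow current contributes little to the initial slope anyway. A 2% change is within ordinary baseline variation.

During LTP induction, depolarization relieves the magnesium block, which is why D-AP5 matters then. As long as your control slices potentiate, a steady baseline with no LTP is just what you want, so carry on as you are.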